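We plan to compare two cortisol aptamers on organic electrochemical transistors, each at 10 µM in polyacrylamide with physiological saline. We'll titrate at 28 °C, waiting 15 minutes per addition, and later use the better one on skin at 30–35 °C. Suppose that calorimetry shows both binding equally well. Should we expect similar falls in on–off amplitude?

The common worry is that an uncharged ligand can't signal in such salty, dilute gels, but your 10 µM loading can suffice, evidently through capacitance.

More important is that two different molecules get a single set of conditions, which may sit inside one's responsive range and outside the other's. The repair enzyme APE1 offers an example: certain peptide-bearing DNA lesions look uncuttable in its standard buffer, yet yield when magnesium and pH are lowered. The reason is unknown.

Your equivalent of that buffer is 28 °C, where a useful aptamer could look dead. Equal binding promises neither equal signals nor a fall. Temperature apparently changes how an aptamer refolds on binding, so that it can reduce amplitude near 20 °C, bind without signalling at 25–30 °C, and increase amplitude at 35 °C. Yours may have other windows, or none.

Measure three gels of each at controlled temperatures of 21, 25, 28, 30 and 35 °C, with nonspecific DNA controls and a stable blank at every step. Assign polarity for each aptamer at each temperature, and choose one that stays strong and keeps its sign from 30 to 35 °C.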